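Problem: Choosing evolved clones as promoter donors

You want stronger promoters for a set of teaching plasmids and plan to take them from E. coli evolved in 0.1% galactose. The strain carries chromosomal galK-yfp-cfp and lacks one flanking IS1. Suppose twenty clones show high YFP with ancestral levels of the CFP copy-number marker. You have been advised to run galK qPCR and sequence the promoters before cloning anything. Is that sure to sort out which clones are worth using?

Yes, for identifying single-copy promoter mutants. qPCR detects extra galK copies however they formed, and sequencing shows whether there is a new promoter to clone. The pair will not explain every bright clone, since one that is ancestral in both tests needs a search farther upstream or for changes acting in trans.

Fluorescence cannot choose your donors. In this strain and medium, galK amplifies in some clones while CFP stays unchanged, despite the IS1 deletion. Cloning from those risks filling your plasmid set with the original promoter.

Streak each source population, pick a bright colony and an ancestral-looking sibling, and extract genomic DNA after overnight growth in the evolution medium. Include the single-copy ancestor. Run triplicate qPCR for galK and a reference gene outside the amplified region. Obtain each primer pair's efficiency, E, from a genomic dilution series, with 2 meaning perfect doubling. Then calculate:

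Copy number = E_galK^ΔCt_galK / E_ref^ΔCt_ref, where ΔCt is ancestor minus clone.

When a candidate exceeds its sibling and ancestor, score amplification and retest that whole fluorescence class. Sequence every candidate's promoter, and take as donors the clones with one galK copy and a changed sequence.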